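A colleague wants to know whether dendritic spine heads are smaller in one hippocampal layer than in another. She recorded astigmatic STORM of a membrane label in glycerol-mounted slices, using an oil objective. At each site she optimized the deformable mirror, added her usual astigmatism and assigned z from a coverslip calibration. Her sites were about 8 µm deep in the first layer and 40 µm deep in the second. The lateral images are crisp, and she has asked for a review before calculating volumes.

These volumes should not be compared yet, because layer is confounded with depth. Mirror correction leaves higher-order spherical aberration, which grows with depth even in glycerol and weakens spot ellipticity. The coverslip calibration then compresses z at the deeper sites. If heights shrink by a given fraction, volumes shrink by about that fraction, mimicking a biological difference. Crisp lateral images cannot exclude this.

Recalibration could reduce the bias, but the deep data would remain less precise, so she should acquire again with astigmatism that increases with depth. To choose the amounts, she should simulate the point spread function at 8 and 40 µm using her optics and buffer, refocus, and subtract only the modes her mirror corrects. She should then fit spots at trial amplitudes and select, for each depth, the one that reproduces her coverslip curve of wx − wy against z.

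Before measuring volumes, she should confirm that stage steps, scaled for focal shift, are recovered at both depths. Sampling both layers at similar depths would also help. Absolute sizes still need separate validation.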